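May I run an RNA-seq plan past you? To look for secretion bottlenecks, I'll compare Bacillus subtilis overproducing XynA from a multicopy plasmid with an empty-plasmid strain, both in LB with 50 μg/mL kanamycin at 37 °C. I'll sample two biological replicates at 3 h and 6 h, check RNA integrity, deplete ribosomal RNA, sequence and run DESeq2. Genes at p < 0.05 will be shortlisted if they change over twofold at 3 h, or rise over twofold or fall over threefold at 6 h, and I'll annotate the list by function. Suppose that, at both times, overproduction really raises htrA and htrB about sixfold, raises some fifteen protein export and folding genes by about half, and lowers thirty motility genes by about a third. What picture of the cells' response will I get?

I'll put the true changes through the filter. A sixfold rise is about 2.6 on the log2 scale, so htrA and htrB should pass comfortably, even with two replicates. A rise by half is only 1.5-fold, and a fall by a third is also 1.5-fold. Both miss the twofold cutoff, and the motility genes are far from the threefold cutoff at 6 h.

Could noise rescue them? They sit about 0.4 log2 units short of twofold. With a rough standard error of 0.2 to 0.3, I would expect only a few to cross, too few to reveal either group reliably. Unadjusted p-values may also admit some unrelated noisy genes. Annotating the shortlist afterwards cannot recover what was discarded, and more replicates would only tighten the estimates below the cutoff.

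So I expect a misleadingly narrow picture: clear CssRS secretion stress through htrA and htrB, plus scattered hits, with export, folding and motility apparently almost unchanged. That would hide the export and folding response most relevant to bottlenecks. I would keep the shortlist, but also rank all genes by the DESeq2 statistic and test predefined functional sets and regulons, including SigD, at each time, allowing for correlation within operons. Fifteen or thirty genes shifting together should be much easier to detect that way.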